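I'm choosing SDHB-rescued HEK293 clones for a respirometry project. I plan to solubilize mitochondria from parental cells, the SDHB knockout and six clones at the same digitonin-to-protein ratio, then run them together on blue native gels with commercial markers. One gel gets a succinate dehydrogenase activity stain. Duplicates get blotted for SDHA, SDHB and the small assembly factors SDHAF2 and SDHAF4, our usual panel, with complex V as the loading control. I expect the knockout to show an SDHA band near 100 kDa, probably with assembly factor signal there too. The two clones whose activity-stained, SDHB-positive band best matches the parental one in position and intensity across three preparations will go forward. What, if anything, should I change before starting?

The reintroduced SDHB has to be imported, receive its iron-sulfur clusters, join flavinylated SDHA and dock onto SDHC and SDHD. Protein that stalls along the way should be degraded or migrate apart from the mature complex, so a clone that merely expresses plenty of SDHB would not pass the proposed selection.

At solubilization, some complex could remain in the pellet or fall apart. Digitonin is mild, however, and the ratio is matched across samples. Complex V should reveal gross differences in extraction or loading, and three preparations protect against one unlucky extract.

On the gel, bound detergent and lipid make membrane complexes migrate differently from soluble commercial markers. That could shift the apparent masses, but the deciding comparison is with the parental lane. SDHA without SDHB can plausibly remain with its assembly factors near 100 kDa. Free SDHAF2 and SDHAF4 could run with the dye front or pass through the membrane during transfer, so weak signals would say little about their total abundance. Neither signal determines which clones go forward, so this does not warrant a redesign.

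In the activity stain, electrons pass from succinate to artificial acceptors, which does not demonstrate ubiquinone reduction. An unanchored SDHA and SDHB pair might therefore produce color, but it should run below the complete enzyme. Requiring activity and SDHB together at the parental position deals with that, and the respirometry itself will test onward electron flow.

Finally, the bands become intensity values. Both formazan deposition and blot signal can plateau, which could make a partial rescue resemble a full one.

I would go ahead with the design and selection rule unchanged, taking care only to record the stain and blots before the parental band saturates. I am fairly confident that this will identify the two best-restored clones. The exact appearance of the knockout intermediate is less certain, but the choice does not depend on it.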